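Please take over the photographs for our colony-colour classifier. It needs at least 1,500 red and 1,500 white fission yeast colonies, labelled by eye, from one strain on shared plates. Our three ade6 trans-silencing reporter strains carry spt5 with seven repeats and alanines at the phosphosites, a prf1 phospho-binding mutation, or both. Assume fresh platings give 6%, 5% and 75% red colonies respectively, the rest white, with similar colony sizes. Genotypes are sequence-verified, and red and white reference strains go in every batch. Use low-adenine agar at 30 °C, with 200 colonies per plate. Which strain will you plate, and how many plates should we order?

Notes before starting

Whichever colour is rarer sets the plate count. At 200 colonies per plate, the spt5 strain gives 12 reds and needs 125 plates, and the prf1 strain gives 10 and needs 150. The double mutant gives 150 reds and 50 whites, so whites are limiting and 30 plates reach the target on average.

The jump from 5 or 6% to 75% is large, but I see no reason to distrust it. Prf1 binds the phosphorylated Spt5 repeats, so I might have expected the two mutations to be redundant. However, each can leave some function intact, and silencing that reinforces itself through small RNAs can rise steeply once a threshold is crossed. The genotypes are verified and the frequencies are given for fresh platings. The classifier doesn't depend on my explaining the interaction.

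Because the state is epigenetic, I should consider whether colour will report it cleanly. Pigment builds up as adenine runs out, and partial silencing could give pinks or sectors. But the stated outcome is red or white, the medium is right for developing colour, and the reference strains will expose a poorly coloured batch. Besides, the label is what the colony looks like, so it needn't be a proportional measure of ade6 expression.

Could the classifier learn something other than colour? Sizes are similar, and both classes share a genotype, agar and lighting, which removes the easy shortcuts. The three-to-one excess of reds is harmless, since I can draw equal numbers from each plate. At this density, a few colonies will touch or sit against the rim, which only calls for a modest margin.

I'll plate the double mutant and order 40 plates for it, alongside the usual reference plates. That should give about 6,000 reds and 2,000 whites, so I could lose a fifth of the colonies and still expect 1,600 whites. Counting noise is only about 40 colonies, and I'm confident this will be enough.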